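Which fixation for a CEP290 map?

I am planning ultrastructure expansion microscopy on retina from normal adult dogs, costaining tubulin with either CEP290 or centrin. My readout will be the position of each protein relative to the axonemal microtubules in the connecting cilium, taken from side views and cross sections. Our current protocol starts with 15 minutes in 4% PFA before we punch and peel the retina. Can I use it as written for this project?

Best answer: Yes, you can. The time to abandon that protocol in adult dogs is when you care about outer segment morphology. After such a short fix, expanded outer segments are heavily damaged and swollen to varying degrees. People who need them should give the eyecup 3 hours in 4% PFA plus 24 hours in 2% before any punching or peeling.

Your readout is where centrin and CEP290 sit against the axoneme, and that pattern is the same under both schedules. An additional day in fixative would not change your answer.

So fix for 15 minutes, take your punches, remove the retina from the pigment epithelium, and embed, denature, stain and expand in your normal way. Draw intensity profiles across well-oriented cilia, locate each protein's signal relative to tubulin, and correct distances by the gel's measured expansion factor, which should be around four. Ragged outer segments in the same field are no reason to discard a good cilium. Go ahead with the protocol you have.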